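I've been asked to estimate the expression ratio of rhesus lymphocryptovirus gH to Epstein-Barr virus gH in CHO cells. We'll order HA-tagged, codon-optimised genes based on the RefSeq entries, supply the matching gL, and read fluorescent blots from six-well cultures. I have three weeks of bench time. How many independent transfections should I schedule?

Before counting replicates, I should ask what they all share. Every one descends from the same deposited sequence. Repetition averages out things that vary between runs, but a mistake in the source returns each time, and sequencing my plasmids against the design won't expose it.

The rhesus entry has just such a flaw, probably from genome assembly. Three surplus bases near codon 614 leave the reading frame open while changing a short stretch and removing a cysteine. The protein still looks well conserved, yet expresses severely worse. More transfections would only narrow my confidence interval around a ratio that is far too low, and I'd attribute it to the species.

The sequence work therefore goes first on the calendar. I'll check both references at every residue against independent genomes and homologues, and order the resequenced rhesus version. Then I'll run a pilot of three transfections on separate days, loading equal total protein in a dilution series and normalising unsaturated signals to a total protein stain. I can't assume that the corrected ratio will be one, so I'll set the final replicate number from that pilot's scatter and the smallest difference we care about.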